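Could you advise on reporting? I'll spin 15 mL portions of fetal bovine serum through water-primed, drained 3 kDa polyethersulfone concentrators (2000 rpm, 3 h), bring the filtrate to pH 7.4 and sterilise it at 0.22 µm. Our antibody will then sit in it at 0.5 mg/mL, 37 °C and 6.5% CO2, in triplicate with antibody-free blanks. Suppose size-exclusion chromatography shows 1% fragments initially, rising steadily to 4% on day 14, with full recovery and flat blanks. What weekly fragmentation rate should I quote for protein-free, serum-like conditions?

Let's start with what the detector sees, which is UV-absorbing material eluting after the monomer. Could anything besides antibody fragments do that? A 3 kDa membrane removes essentially all serum proteins, and the remaining metabolites and small peptides elute much later than Fab-sized pieces. If the medium were generating the signal, we would see it grow in the blanks, and they are flat. Could monomer loss inflate the fragment percentage? We would need to lose about three quarters of the material to turn 1% into 4%, and we have full recovery. An antibody that wasn't fragmenting would have stayed near 1%.

Next we ask whether the filtrate is still serum-like, since ultrafiltration might alter its salts. Sodium, chloride, bicarbonate and glucose pass through with the water, so we aren't concentrating or stripping them. Charge effects from retained protein shift small ions by roughly a few percent, and leftover priming water should dilute them by a similarly small amount. We would need a much larger change in ionic strength to move the cleavage rate appreciably. We do leave protein-bound calcium and trace metals behind, but that is part of what protein-free means.

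What about pH, which matters more for cleavage? Carbon dioxide escapes during the spin, but we readjust to 7.4 and incubate under 6.5% CO2. With roughly serum-level bicarbonate, we should stay within a tenth or two of that value, which is a reasonable physiological range.

So we take 4% minus 1% over two weeks and quote about 1.5 percentage points of fragments per week. A first-order treatment gives practically the same figure, about 0.015 per week. We should describe it as fragment formation measured by size exclusion over 14 days, at 0.5 mg/mL in 3 kDa fetal bovine serum ultrafiltrate, pH 7.4, 37 °C and 6.5% CO2.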